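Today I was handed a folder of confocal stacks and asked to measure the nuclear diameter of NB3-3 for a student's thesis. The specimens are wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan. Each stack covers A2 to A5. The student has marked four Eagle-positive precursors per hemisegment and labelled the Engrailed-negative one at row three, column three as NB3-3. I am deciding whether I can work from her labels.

These stacks cover only A2 to A5 in wild-type embryos. Position misleads in the thorax, where a fifth Eagle-positive neuroblast, the Msh-positive cell provisionally called NB3-4, takes the expected place of NB3-3. It can also appear in the abdomen when Ubx, or both Ubx and abd-A, are missing. Neither circumstance applies here. Four is the right count, including the NB6-4 glioblast, and the cell at row three, column three is NB3-3. I will use her labels with the existing stain and start measuring diameters.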